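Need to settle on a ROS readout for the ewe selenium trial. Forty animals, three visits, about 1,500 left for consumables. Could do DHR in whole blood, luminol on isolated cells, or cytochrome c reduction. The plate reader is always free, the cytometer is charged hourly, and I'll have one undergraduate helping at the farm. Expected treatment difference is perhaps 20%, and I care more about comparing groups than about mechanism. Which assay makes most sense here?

I'd choose whole-blood DHR. It measures burst per neutrophil and avoids isolation, whose variability could hide a 20% difference.

1. Keep heparinised blood at room temperature and start at a consistent interval, within four hours.
2. Load 100 µL with 5 µM DHR for 10 minutes at 37°C, stimulate for 20 minutes, then lyse and read median fluorescence. Run one unstimulated and two PMA tubes, piloting around 100 nM for a submaximal response.
3. Balance groups within batches, and adjust for baseline if visit one precedes treatment.

You have 12.50 per sample, and should allow roughly four cytometer hours per visit. If those charges break the budget, use whole-blood luminol with opsonised zymosan, normalised to neutrophil count, provided your reader measures luminescence. Cytochrome c is only worthwhile for quantifying superoxide specifically.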